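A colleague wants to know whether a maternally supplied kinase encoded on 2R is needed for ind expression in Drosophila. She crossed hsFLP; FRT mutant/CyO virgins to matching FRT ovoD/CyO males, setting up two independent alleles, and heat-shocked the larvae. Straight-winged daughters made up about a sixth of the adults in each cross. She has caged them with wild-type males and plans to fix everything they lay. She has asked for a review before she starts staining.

A hasty review would wrongly send her back to rebuild the experiment over a GFP chromosome, just because the 2R ovoD stock fails for grainyhead. That failure arises because the chromosome is lethal over grh alleles, probably through an insertion in grh, and it shows up as missing non-balancer adults. In that case one must mark clones with GFP and pick nonfluorescent embryos by hand.

Her straight-winged daughters are a sixth of the adults, exactly as expected. CyO homozygotes die, a third of the survivors lack the balancer, and half of those are female. Both alleles are therefore viable over ovoD, and switching would only add labor. She should continue as follows.

1. Keep the same crosses going for a supply of mothers. Heat-shocking larvae at 37°C for one to two hours on two consecutive days is a conventional schedule.
2. Leave one vial unshocked and mate its straight-winged daughters. They should lay essentially no eggs, confirming that the sterility is tight.
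3. Collect shocked, straight-winged virgins and mate them to wild-type males, as she has done. Every embryo receives a functional paternal copy, so this tests maternal loss alone and needs no zygotic marker.
4. Take timed collections and fix them in bulk. Germ cells retaining ovoD do not complete oogenesis, so the embryos come from mutant clones.
5. Stain for ind beside closely staged controls, and record the range of patterns.
6. Compare the two alleles. Agreement argues against a linked maternal-effect mutation on one chromosome.

If she later uses heterozygous fathers to remove zygotic function too, she should confirm that their balancer marker appears in about half the embryos before relying on it. For her present question, the plan is sound and she can start fixing.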